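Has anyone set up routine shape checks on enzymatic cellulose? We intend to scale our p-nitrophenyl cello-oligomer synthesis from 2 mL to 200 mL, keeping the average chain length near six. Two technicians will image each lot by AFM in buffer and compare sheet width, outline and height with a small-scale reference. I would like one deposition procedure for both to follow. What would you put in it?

Best answer: You are judging a manufacturing process from particles that have been through a second process, attachment to a solid. Whenever that step influences their appearance, its effects can be mistaken for differences in manufacture. With self-assembled material, the solid probably does this by altering the packing or by holding a particular subset.

Suppose that one technician picks graphite, reasoning that it should bind the nitrophenyl group. That lot will show soft, circular objects and streaked scans. Against a reference on mica, its height will be only about 0.5 nm lower, so the measurement will seem sound and the scale-up will get the blame.

Write hydrophilic mica into the procedure for every lot, including the reference, because it gives rigid, measurable sheets. Have them cleave 1 cm², spread 60 µL of a 4 mg/mL aqueous suspension, and leave it to air-dry for 16 hours. They should then rinse with deionised water, confine 220 µL of 50 mM sodium acetate (pH 5.0) within a hydrophobic border, and tap gently over isolated sheets. Don't offer a quick dilute, never-dried option, since that is untested. If fields are crowded, reduce the loading on mica equally for all lots.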